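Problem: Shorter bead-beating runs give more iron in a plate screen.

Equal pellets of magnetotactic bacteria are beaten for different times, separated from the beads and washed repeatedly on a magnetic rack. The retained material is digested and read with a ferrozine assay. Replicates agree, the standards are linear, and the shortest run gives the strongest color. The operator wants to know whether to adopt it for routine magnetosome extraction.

A bacterium that escapes the beads still sticks to the magnet. It also keeps all its iron, of which magnetite may be just 25–45%, whereas a ruptured cell loses the rest in the washes. A short run can therefore release fewer magnetosomes and still read higher. Even a 60% sucrose cushion may not remove the survivors.

Diagnosis: Use a permeant DNA stain to count cells before and after each run. The surviving fraction, u, inflates the reading by a factor of 1 + k × u / [f × (1 − u)]. Try 0.25–0.45 for f, the magnetite share, and 0–1 for k, the recovery of cells relative to free particles. With equal recovery, 90% breakage gives an excess of about 25–45%. A lead within the calculated range does not establish better yield.

Confirmation: The formula is only an estimate. Thoroughly disrupt and rewash one aliquot, and merely rewash another. Extra iron loss as cells disappear supports carryover.

Remedy: Repeat disruption and purification until electron microscopy shows no whole cells, and adopt a run time that achieves this routinely.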